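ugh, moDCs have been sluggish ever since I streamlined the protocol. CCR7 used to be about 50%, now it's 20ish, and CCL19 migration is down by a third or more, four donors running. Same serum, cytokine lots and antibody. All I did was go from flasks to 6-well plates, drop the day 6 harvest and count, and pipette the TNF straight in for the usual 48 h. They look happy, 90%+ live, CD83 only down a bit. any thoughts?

My bet is IL-4 left behind when you dropped the day 6 harvest. Assuming you used to replate in fresh medium without IL-4, that step was removing it. IL-4 opposes TNF-driven maturation and lowers CCR7 much more than CD83, so the cells look healthy and nearly mature but migrate poorly. Collect them, including the floaters, wash two or three times in plain RPMI, and replate in complete medium with GM-CSF and TNF only. A partial medium change is unlikely to be enough, because even 1 ng/mL IL-4 lowers CCR7.

If your old maturation medium included IL-4, look at what else the harvest did. It cleared spent medium, renewed the GM-CSF and reset the density. Next is the handling itself, since breaking up clusters and replating nudges DCs toward maturation. Harvesting also left behind the stuck, macrophage-like cells, which may now be diluting your final population. The plates are my last suspect, mainly if your cells per cm² or medium depth changed.

You can separate these with one donor split four ways on day 6. Add TNF directly to one well. Pipette the second up and down in its own medium before adding TNF. Give the other two the full harvest, wash and count, replating in new wells with GM-CSF and TNF at your old density (about 5 × 10⁵/mL in 3 mL is typical), and add your usual IL-4 back to one. Run an old-style flask alongside, match the final TNF concentration throughout, and read counts, CCR7 and migration at 48 h. Subtract each condition's migration toward medium alone, since IL-4 can raise that background.

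If washing restores them and adding IL-4 back undoes it, you have your cause, and the harvest is worth its twenty minutes. If pipetting restores them, keep just that step. If it doesn't but both replated wells recover, it's spent medium, density or the adherent cells. If only the flask works, match its seeding density and depth, or go back to flasks. It also helps to predilute the TNF in 100 to 200 µL of medium, because tiny volumes are easy to misdeliver.

Use the old protocol for anything important meanwhile, and don't pool these four donors with earlier data. PGE₂ at 1 µg/mL usually boosts migration strongly, but it changes the cells' cytokine profile, so I'd keep it in reserve.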